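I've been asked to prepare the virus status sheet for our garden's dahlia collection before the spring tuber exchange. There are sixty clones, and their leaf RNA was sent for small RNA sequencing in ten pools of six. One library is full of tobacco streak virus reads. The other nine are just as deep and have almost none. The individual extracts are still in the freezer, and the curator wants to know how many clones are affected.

Viral small RNAs are largely products of the plant's silencing response, so their number reflects that response as well as the amount of virus. Even six infected dahlias could give me a nearly empty library. Dividing my strong signal by six therefore gives no detection limit for the other pools, and I can't clear those 54 clones yet.

I need RT-PCR on all ten pools, covering this virus, anything else assembled, and dahlia viruses previously found locally. I'll check primers against our contigs, include positive and negative controls, and sequence the bands to exclude host products. Unexpected positives get a fresh extraction. Then I'll test every clone in each RT-PCR-positive pool, whatever its library showed. Those results supply the curator's count. Healthy foliage won't settle it.

I don't know the miss rate in dahlias, since the evidence is limited and may not carry across hosts. Comparing my two sets of pool results will give me some idea. Meanwhile, the nine pools go down as "not detected by small RNA sequencing; number infected undetermined."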